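Dear Tomas,

Whenever a method cannot tell a group from an individual, it finds fewer individuals than there are. Neuroscientists who sort neurons' responses into clusters, to learn how many quantities a brain region tracks, tend to get too low an answer. Closely related quantities probably blur into a single cluster and are scored once.

In single-cell sequencing, the joining is physical. Two neighbouring cells that stay attached are read as one cell with the gene activity of both, which probably explains many apparent intermediate cell types. The mechanisms differ, but each time a merger passes for a biological finding. Keep that in mind for your proposal.

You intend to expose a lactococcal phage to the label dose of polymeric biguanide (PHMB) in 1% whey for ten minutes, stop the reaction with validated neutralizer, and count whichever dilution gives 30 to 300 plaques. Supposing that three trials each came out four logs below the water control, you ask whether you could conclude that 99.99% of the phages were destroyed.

That conclusion equates one counted object with one survivor, both before and after treatment. Where survivors can join up, their merging looks exactly like their disappearance. A bundle of infectious phages yields a single plaque, as the attached cells yield a single profile and the related quantities a single cluster. Your four logs might therefore be two of destruction and two of bundling, and repeating the trial would repeat the error.

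PHMB is known to be capable of clumping phages while leaving them intact. Your neutralizer control is silent on this, since its phages never meet active product.

Before quoting a figure, sample at 0, 2, 10, 20 and 30 minutes, and work out titers separately from consecutive tenfold dilutions. Look for dilutions that disagree, and for titers that climb again by more than the water control varies. If either recurs, report suspected aggregation and no log reduction. If neither does, claim only a reduction in plaque-forming units, because stable clumps could pass. Save the word "destroyed" until electron microscopy shows empty heads or broken tails.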